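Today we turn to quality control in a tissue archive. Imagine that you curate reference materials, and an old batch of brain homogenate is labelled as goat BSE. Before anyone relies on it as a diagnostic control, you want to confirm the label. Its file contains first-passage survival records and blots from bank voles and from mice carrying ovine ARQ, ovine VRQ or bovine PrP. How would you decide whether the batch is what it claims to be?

You might demand 19K in every brain, but you could then discard perfectly good material. Genuine goat BSE can give scrapie-like 21K in voles and some ARQ mice. Nor does uniform 19K in one ARQ line set the standard for another with identical PrP. Expression level or genetic background might explain that, though neither is proven.

Instead, ask which hosts the batch transmits to best. Set aside negatives lost before day 100, then multiply each mouse line's positive fraction by a survival score. Award 1.00 if positives averaged under 200 days, 0.83 in the 200s, 0.67 in the 300s, 0.50 in the 400s, 0.33 in the 500s and 0.17 beyond. BSE should score lower in VRQ mice than in both ARQ and bovine PrP mice.

Then read each brain's blot separately, looking for mostly diglycosylated 19K in the bovine PrP mice. Agreement supports the label, while conflict or uniformly poor transmission leaves it unresolved. The evidence here is slender, so compare with independent references in the same lines. Remember that this cannot certify the batch free of admixed scrapie.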